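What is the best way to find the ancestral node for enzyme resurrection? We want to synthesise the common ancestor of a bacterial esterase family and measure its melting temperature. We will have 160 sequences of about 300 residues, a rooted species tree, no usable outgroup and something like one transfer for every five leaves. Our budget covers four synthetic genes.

With a species tree available, you'll be tempted to choose the history needing the fewest penalised events. Be wary whenever one of those events can connect almost anything to anything. It probably lets incorrect histories score too well, especially when priced low.

Transfer does that connecting in a reconciliation, and in a family as mobile as yours the root tends to miss by a node or two, straying toward the tips if transfer is heavier still. You could pay for an "ancestor" of only part of the family.

Lowering the transfer penalty to reflect its frequency makes rooting worse. Loss 1, duplication 2 and transfer 5 outperforms the default 1/2/3, yet even that is preferable only up to about 0.05 transfers per leaf, or 0.1 with almost flawless trees. At 0.2, use minimal ancestor deviation rooting, which picks the point where ancestors lie most nearly midway between their descendant pairs. Reconstruct the sequence there, and spend the spare syntheses on the runner-up roots.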